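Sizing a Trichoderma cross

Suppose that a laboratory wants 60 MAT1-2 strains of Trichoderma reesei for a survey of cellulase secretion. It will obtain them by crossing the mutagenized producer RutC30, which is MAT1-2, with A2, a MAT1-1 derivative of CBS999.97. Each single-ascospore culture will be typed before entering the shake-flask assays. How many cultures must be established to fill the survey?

The answer depends mainly on the share of MAT1-2 among all recovered progeny, and in this cross that share is about one quarter. The familiar Mendelian calculation suggests 120 cultures, but those would contain only about 30 of the required strains. Picking more carefully does not close the gap, which persists when every germinating ascospore is taken.

The reason has not been established. Damage in the RutC30 genome may kill spores that inherit linked alleles, or the two lineages may carry a natural incompatibility. A plan based on the measured frequency serves in either case.

First, set the planning fraction p to 0.25. Do not substitute a figure from high producers. The proportion of MAT1-2 climbs with protein secretion, but this is an enrichment over a low baseline, and the type remains a minority even in the highest third.

Second, divide the target by p. Here, 60 ÷ 0.25 = 240 cultures will supply 60 strains on average.

Third, allow for chance. For about 95% assurance, find the smallest N for which Np − 1.645√[Np(1 − p)] is at least 60. The result is about 290, assuming that the fraction repeats.

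Fourth, establish that many viable cultures, clearing each germination plate of all its germlings and replacing transfers that fail.

Fifth, type the cultures and both parents by PCR or with female-fertile testers of each type. Send 60 confirmed MAT1-2 strains to the assays, and isolate more if the count is short.

The quarter belongs to this pair of parents. Substituting another mutagenized, rearranged or divergent strain calls for typing about 100 unselected progeny first. The measured fraction is then used if its 95% binomial interval excludes 50%, and the lower limit if it does not. With RutC30 and A2, the laboratory should prepare for about 290 viable cultures.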